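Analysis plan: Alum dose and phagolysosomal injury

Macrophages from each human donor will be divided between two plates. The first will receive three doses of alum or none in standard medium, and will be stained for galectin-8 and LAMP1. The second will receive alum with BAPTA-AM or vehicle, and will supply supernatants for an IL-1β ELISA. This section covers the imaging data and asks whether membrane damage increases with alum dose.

The conventional first choice is to count galectin-8-positive compartments per cell, and we will adopt it. That count can mislead when the imaged cells have had their cytosolic Ca²⁺ buffered, because galectin-8 recruitment can require local Ca²⁺ leakage. Such comparisons need galectin-3 as the damage marker, with galectin-8 scored separately. Here, BAPTA-AM goes only onto the ELISA plate. The imaged cells differ solely in alum dose, so galectin-8 is appropriate, and its sensitivity to early lesions is useful.

An analyst blinded to dose will segment both channels using fixed thresholds and count galectin-8-positive, LAMP1-associated compartments in each cell. If compartment numbers vary with dose, we will use the positive fraction instead. For each donor, we will subtract the mean without alum from the mean at each dose.

We will fit these differences against log dose, with donor as a blocking factor, and report the slope and its 95% confidence interval. A positive slope will be read as increasing membrane damage.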